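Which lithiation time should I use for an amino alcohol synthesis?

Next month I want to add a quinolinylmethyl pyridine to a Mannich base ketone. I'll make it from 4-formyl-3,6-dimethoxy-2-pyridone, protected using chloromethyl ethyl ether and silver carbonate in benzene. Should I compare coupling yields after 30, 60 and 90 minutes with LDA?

Best answer: A quick screen would wrongly blame the lithiation for your failed couplings. Your protection gives solely N-alkylated pyridone, and that isomer's derivative doesn't add under conditions that work for the O-ether.

Protect without silver in DMF (0.3 M), adding diisopropylethylamine (2 equivalents) before chloromethyl ethyl ether (3 equivalents, handled as a volatile carcinogen). Three hours at room temperature gives about 4:1 oxygen selectivity. Isolate the O-ether on silica (9:1 hexanes/ethyl acetate) and build your intermediate from it. Then use 1.2 equivalents of LDA in THF at −78 °C for 90 minutes, followed by the ketone for five hours.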